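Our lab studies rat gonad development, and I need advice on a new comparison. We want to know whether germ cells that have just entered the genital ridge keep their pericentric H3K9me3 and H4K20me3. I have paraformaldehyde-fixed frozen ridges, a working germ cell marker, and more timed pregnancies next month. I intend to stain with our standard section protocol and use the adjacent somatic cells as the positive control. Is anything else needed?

Yes, you should compare preparations first. In mouse germ cells at the corresponding stage, E11.5, routine fixation can make both marks seem almost absent while somatic cells stain well. Your positive control would miss that failure. Whether rats behave the same way is something you need to check.

Wash adjacent cryosections in PBS. Post-fix one set for 30 minutes at 37 °C, for which 4% paraformaldehyde is a sensible choice, and the other for just ten minutes at room temperature. Rinse, block and stain them together. If germ cell signal appears only with the longer, warmer treatment, adopt it. Do not substitute antigen retrieval, since in mouse it is extra fixation that preserves the signal.

Use next month's fresh ridges for nuclear spreads, drying dissociated cells slowly in 1% paraformaldehyde with 0.15% Triton X-100 at pH 9.2. With imaging settings held constant, compare germ and somatic mean intensities in whole nuclei and in DAPI-dense regions above background. Conclude that either mark disappears only if the spreads and the more heavily fixed sections both say so.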